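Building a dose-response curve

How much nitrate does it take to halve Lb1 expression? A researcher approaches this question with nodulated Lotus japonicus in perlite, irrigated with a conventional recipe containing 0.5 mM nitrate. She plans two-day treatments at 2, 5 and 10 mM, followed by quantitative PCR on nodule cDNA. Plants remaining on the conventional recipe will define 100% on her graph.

The halving she seeks may occur before her curve begins. Nodules form readily at 0.5 mM, yet two days there can cost Lb1 half or more of its transcripts. Calling that level 100% makes every higher dose look weaker. Instead, irrigate without nitrogen from the day of inoculation, keep one group nitrate-free, and add 0.5 mM to the two-day series. Plot each point as 100 × (normalized expression at that dose / normalized expression at zero). Evidence on the exact loss is limited, so replicate the lowest doses well.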